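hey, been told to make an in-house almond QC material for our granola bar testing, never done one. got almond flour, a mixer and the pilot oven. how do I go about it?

Bake almond into an almond-free version of your bar, aiming near your action limit, say 5 mg/kg almond flour. Test the base first, and check whether your kit reports almond or protein.

Dilute in stages for even mixing. Blend 1 g almond flour into 99 g oat flour, then 10 g of that into 90 g. Adding 10 g of this premix per 2 kg batch gives 5 mg/kg before baking weight loss.

Bake a blank first, then the spiked batch, at production settings. Grind everything cold, mix thoroughly and freeze in single-use pots at -20 °C.

Test ten pots in duplicate, aiming for a CV below about 15%, and regrind if needed. Set warning and action limits at two and three standard deviations around your measured mean over 10 to 20 runs, since baking lowers recovery.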